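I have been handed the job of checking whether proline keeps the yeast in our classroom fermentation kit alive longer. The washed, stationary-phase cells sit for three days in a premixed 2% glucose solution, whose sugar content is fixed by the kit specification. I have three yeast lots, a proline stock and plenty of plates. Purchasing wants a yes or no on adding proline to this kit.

The usual test compares survival with and without additive in 2% glucose, and its flaw is that so much sugar can hide protection that would show at a lower, equally lethal dose. If I were asking whether proline can protect yeast at all, I would find the lowest fully lethal dose and test there too.

But my cells will always be put into 2%, because the specification fixes it. A rescue that appeared only near 10 mM would do nothing for this kit. A failure at 2% is therefore a true negative for the decision I have to make, and a glucose titration would not change it.

I will go ahead in the kit solution. I will split each lot between no proline and several practical concentrations, hold the tubes at classroom temperature, and plate at the start and on day three. Survival is the final count over the initial count, and I will report the treated-to-control ratio with a confidence interval. If that rules out a worthwhile gain, I will tell purchasing that proline does not help this formulation.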